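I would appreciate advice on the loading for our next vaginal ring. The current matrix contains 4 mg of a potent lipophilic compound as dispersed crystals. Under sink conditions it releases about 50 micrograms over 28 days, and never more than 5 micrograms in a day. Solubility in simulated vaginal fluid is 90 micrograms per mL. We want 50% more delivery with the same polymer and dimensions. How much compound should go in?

Make the next ring with 9 mg. For drug dispersed in a matrix and far from depletion, cumulative release scales approximately with the square root of loading. The new loading is therefore 4 × 1.5², and you should expect about 75 micrograms over 28 days.

With a poorly soluble compound, I first consider whether the ring could saturate the small volume of vaginal fluid. When that happens, delivery levels off with loading even though sink release keeps climbing. Your ring is much too slow for that. Taking 0.5–0.75 mL of fluid, the capacity is roughly 45–68 micrograms. The stronger ring would supply only about 7.5 micrograms on its fastest day, at most a sixth of that capacity, and absorption and fluid turnover will be removing drug throughout. The matrix remains in control, so ordinary scaling applies.

Keep the crystal size and processing unchanged, and run both loadings side by side in your sink test. Plot cumulative release against the square root of time, look for a slope ratio near 1.5, and continue with your normal development plan.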